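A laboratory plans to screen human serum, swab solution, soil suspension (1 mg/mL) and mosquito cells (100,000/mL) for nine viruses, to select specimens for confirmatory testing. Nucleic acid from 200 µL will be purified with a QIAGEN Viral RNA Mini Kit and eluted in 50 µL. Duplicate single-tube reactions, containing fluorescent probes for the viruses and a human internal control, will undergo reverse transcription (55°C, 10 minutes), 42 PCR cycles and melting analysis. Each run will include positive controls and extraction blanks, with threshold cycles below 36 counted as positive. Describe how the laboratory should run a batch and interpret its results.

Let's start with what reaches the column, since inhibitors could hide a weak positive. Our 200 µL contains only 0.2 mg of soil or 20,000 mosquito cells, both light loads, while serum and swab solution are routine inputs for this chemistry. Lysis inactivates nucleases, and the washes remove most protein, salt and other inhibitors. We would need a delay of over three cycles to lose a target tenfold above the cutoff. That is unlikely at these loads, although borderline specimens can always be missed.

We also need to read the human control sensibly. It should amplify in human specimens, but soil, mosquito cells and environmental swabs need not contain its target. Its absence there means nothing unless we add control template before extraction.

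To run a batch, we lyse specimens under suitable containment alongside extraction blanks, scaling lysis buffer and ethanol to 200 µL and including carrier RNA. We wash, spin off residual ethanol and elute in 50 µL. We prepare master mix in a clean area, add eluates in duplicate and add positive controls last. Then we reverse-transcribe at 55°C for 10 minutes, run 42 cycles and collect melting curves. We accept the run when positive controls give their expected threshold cycles and melting peaks, and blanks show no viral signal.

We can then screen as planned. Duplicates with proper amplification curves below 36 are presumptive positives, identified by channel and melting temperature, and go for confirmation. Discordant duplicates or atypical melts get repeated, and referred if unresolved. Signals at 36 or later do not count as positive, though a convincing matching peak merits a repeat. Where the human control should amplify but fails in a virus-negative specimen, we re-extract. We report the remainder as virus not detected.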